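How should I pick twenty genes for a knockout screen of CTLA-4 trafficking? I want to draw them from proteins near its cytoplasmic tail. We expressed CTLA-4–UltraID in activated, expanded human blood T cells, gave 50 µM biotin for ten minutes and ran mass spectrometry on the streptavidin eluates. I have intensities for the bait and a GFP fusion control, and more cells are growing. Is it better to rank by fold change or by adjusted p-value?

Redo the labeling before you rank anything, giving 500 µM biotin for 16 hours in ordinary medium, with no biotin starvation. Expanded primary T cells can need about tenfold more biotin than cell lines, and hours of exposure. After your brief pulse the table may be mostly background, which neither statistic can rescue. These conditions are only a starting point, so blot an aliquot with streptavidin, looking for signal well above cells given no extra biotin and bands unlike the GFP control's. Then choose your twenty from proteins enriched in repeated runs.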